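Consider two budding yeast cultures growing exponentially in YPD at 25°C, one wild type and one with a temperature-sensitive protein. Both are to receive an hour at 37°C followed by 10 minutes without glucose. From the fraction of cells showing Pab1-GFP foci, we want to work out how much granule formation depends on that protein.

Let F be the fraction of unheated cells that form foci, assuming both strains start alike. As simple bookkeeping, let heating multiply it by h, and loss of the protein by p. Then heated wild type gives W = F × h, and the heated mutant gives M = F × h × p.

Reading M/F as the protein's effect assumes that h = 1. But under these conditions the hour at 37°C itself inhibits granules, making M small even when p = 1.

It follows that we must measure h = W/F and estimate p = M/W. Yet as W approaches the background in fed cells, that ratio becomes mostly counting noise. The treatment must therefore leave h near 1.

It must also disable the protein, or M/W will be near 1 regardless of the protein's role. A 10-minute shift can satisfy both requirements, though not necessarily for every allele.

So measure W first. If it stays far below F, heat for only 10 minutes or deplete without heat, and interpret M/W once loss of activity or protein is independently confirmed.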